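A yeast geneticist would naturally assume that an enzyme with a mutated active site does nothing. If it still blocks growth when strongly induced, catalysis seems irrelevant. Probably, however, a trace of activity survives and abundance makes it count. An effect that persists in a weakened mutant may still come from the weakened process.

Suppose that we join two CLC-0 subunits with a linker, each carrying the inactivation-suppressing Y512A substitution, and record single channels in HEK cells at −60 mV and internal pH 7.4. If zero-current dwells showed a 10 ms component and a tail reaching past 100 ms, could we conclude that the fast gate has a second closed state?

That inference dismisses the slow gate as the geneticist dismisses catalysis, because it has been mutated. Here duration magnifies the remainder, since a few long closures can build a tail and suggest a state that doesn't exist.

Unlinked Y512A inactivates frequently under these conditions, sometimes for less than 200 ms, so suspect the linked channel too. Inspect a copy filtered at 5 Hz for slow closures, and compare a linked C212S construct, in which an inactivation tail should largely vanish. Meanwhile, calculate fast-gate rates only after excluding zero-current events beyond five fast time constants, here 50 ms, together with their transitions.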